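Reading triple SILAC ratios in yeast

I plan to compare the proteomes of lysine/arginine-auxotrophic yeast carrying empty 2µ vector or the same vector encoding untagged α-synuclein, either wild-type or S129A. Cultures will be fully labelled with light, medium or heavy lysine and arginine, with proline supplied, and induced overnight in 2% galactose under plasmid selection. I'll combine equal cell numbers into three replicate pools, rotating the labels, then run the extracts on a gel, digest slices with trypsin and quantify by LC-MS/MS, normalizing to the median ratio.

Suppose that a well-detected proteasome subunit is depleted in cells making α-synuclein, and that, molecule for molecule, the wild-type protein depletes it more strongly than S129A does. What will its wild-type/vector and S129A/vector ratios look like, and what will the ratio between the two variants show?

Each ratio compares the subunit's abundance in two cultures that were mixed before extraction, so handling losses largely cancel. Median normalization corrects small mixing errors, provided most proteins are unchanged.

Depletion depends on the amount of α-synuclein as well as its potency, so could unequal expression hide the difference? S129A would have to accumulate in enough excess to offset its weaker effect. The constructs share a vector and induction conditions and differ by one residue, while cell-to-cell variation in 2µ copy number is averaged over whole cultures. Broadly similar doses are therefore the reasonable expectation. Your data will also report the dose directly, through the tryptic peptides common to both variants.

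Expect both ratios against vector to fall below 1, with wild-type/vector the lower. The wild-type/S129A ratio is their quotient, so it will also be below 1. For illustration, values of 0.5 and 0.8 would give about 0.63. That pattern should follow the strains through the label rotations, showing stronger depletion by wild-type α-synuclein.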